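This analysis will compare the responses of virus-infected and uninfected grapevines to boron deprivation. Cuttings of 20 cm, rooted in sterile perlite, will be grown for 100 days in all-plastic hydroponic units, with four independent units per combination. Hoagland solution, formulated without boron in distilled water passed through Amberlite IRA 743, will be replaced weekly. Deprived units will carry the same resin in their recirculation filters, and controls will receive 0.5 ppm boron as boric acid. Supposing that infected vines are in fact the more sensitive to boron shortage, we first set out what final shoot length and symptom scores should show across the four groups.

I first ask what separates deprived units from controls besides boron. Only they contain resin, which could take up trace nutrients such as molybdate or shift the pH. That would not automatically cancel between infected and healthy vines, since infection might alter sensitivity to those changes too. However, it would have to cause a second deficiency rivalling near-total boron withdrawal. With weekly fresh solution and reserves in the wood, I think that unlikely, though I would check pH and leaf nutrients.

The cuttings also bring their own boron, perhaps unequally between infected and healthy stock. This could shift symptom onset, but boron is poorly remobilized to growing tips, and 100 days of growth should outrun the reserve.

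Finally, the virus may shorten shoots and distort leaves by itself, so I need to compare each deprived group with its own supplied control.

I expect supplied healthy vines to be longest and essentially symptomless, with supplied infected vines similar or somewhat worse. Deprived healthy vines should show shortened internodes, chlorosis and tip damage. Deprived infected vines should be shortest and score highest. Greater sensitivity should appear as an infection-by-boron interaction, with a larger proportional loss of length and a larger rise in symptoms in infected vines, provided scores have not reached their ceiling.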